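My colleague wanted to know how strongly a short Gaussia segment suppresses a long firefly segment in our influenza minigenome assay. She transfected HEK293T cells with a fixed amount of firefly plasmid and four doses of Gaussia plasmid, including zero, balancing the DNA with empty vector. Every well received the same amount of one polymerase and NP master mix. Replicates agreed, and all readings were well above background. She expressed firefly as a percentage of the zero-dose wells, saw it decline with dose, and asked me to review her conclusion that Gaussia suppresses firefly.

Her analysis is appropriate. Readings from competing reporters become misleading when the support plasmids differ between the conditions being compared. In particular, raising polymerase without NP can depress expression of the long reporter even when it is alone. The reference then shrinks, and a normalised ratio can suggest relief while actual output falls.

Here, every well received the same polymerase and NP mixture in the same amount. All doses are compared with one firefly-only reference, made with those same support plasmids. Her percentages are therefore directly proportional to firefly output, and a lower percentage means less light. She has no need for additional polymerase or NP conditions to answer her question.

She can finish the analysis in the usual way.

1. Subtract the mean background from each firefly reading.
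2. Average the corrected readings from the wells with no Gaussia plasmid to obtain the reference for that transfection.
3. For every other well, calculate percentage remaining = 100 × corrected firefly / reference. Percentage suppression is 100 minus this value.
4. Average the replicate wells at each dose. When she combines independent transfections, she should calculate percentages within each one first, then report their mean and spread.
5. Plot percentage remaining against the amount of Gaussia plasmid, showing the individual transfections as points.
6. State the fixed support plasmid amounts, the firefly plasmid amount and the cell type in the legend, because the strength of competition depends on those conditions.

The ordinary technical checks are already satisfied. Total DNA was equal, the replicates were consistent, and even the weakest firefly signal was clear of background. She is also right to leave firefly undivided by Gaussia, since Gaussia is the thing she deliberately varied.

I would accept her conclusion as written: under these assay conditions, the Gaussia segment suppresses firefly expression in a dose-dependent manner. She can go ahead and prepare the figure.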